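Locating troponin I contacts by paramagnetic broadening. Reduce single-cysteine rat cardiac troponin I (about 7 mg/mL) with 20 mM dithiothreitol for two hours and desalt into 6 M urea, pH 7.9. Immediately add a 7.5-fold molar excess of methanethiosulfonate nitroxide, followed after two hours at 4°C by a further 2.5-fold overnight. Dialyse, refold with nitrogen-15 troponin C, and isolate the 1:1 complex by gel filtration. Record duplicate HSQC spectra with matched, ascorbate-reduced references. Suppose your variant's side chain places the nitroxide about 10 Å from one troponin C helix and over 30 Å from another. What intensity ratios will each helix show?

Paramagnetic broadening falls with the sixth power of distance, so it erases amide peaks at 10 Å and barely affects those beyond 30 Å. Could unlabelled troponin I restore the nearby peaks? It would contribute roughly in proportion to its abundance, but here the cysteine is freshly reduced, freed of dithiothreitol and exposed in urea. Methanethiosulfonates react rapidly at pH 7.9, so a tenfold total excess overnight should give essentially complete labelling. A few percent escaping would add only a few hundredths to the ratio.

Expect oxidised/reduced intensity ratios near zero for the helix at 10 Å, with most peaks disappearing, and about 0.95–1.0 for the distant helix.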